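Two bottles of stem cell medium stand in a fridge, one labelled E8 and the other mTeSR1. Grow human cells in each, then give both the same instructions to become blood vessel progenitors. The mTeSR1 cells can convert less completely, and extra growth factor won't rescue them. We don't know why.

What carries beyond stem cells is that performance measured after one upbringing need not hold after another, however faithfully you repeat the test. So try this.

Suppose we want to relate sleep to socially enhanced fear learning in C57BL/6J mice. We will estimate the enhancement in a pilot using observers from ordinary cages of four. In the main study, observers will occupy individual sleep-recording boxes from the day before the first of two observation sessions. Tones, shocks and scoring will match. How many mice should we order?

You want to put the pilot's effect into a power calculation. But the cage and the box are our two bottles, and conditioning is our conversion. The pilot may promise more than the main study can deliver, leaving us underpowered and inclined to dismiss a real effect.

That direction comes from mice, on modest evidence and with no known mechanism. Isolate C57BL/6J observers from 24 hours before observation, and their own fear acquisition weakens. So settle housing before numbers. Keep familiar groups of about four together before and between sessions, record sleep by a method that works in groups, and allow only about 15 minutes alone before conditioning. Pilot that arrangement, and calculate your order from it.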